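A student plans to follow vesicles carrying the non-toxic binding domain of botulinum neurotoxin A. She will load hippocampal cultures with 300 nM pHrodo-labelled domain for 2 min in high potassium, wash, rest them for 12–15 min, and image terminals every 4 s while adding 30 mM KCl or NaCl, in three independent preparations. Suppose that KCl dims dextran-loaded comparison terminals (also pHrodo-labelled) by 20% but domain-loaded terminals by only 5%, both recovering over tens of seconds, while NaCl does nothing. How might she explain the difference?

pHrodo is bright in acidic compartments and dims when fusion exposes it to neutral medium. Reversible dimming with KCl, but not NaCl, therefore fits exocytosis followed by retrieval and reacidification. The fractional drop reflects how much of the label reaches the surface.

Timing could matter if domain-loaded vesicles were not ready to fuse again, or were retrieved between frames. However, reacidification takes seconds and repriming roughly tens of seconds to a few minutes, well within the 12–15 min rest. Recovery over tens of seconds spans several 4 s frames for both probes, so missed events are unlikely to produce a fourfold difference.

The probes also load differently. A vesicle lumen of roughly 2 × 10⁻²⁰ L holds only about 0.004 molecules at 300 nM, so domain uptake depends on binding to gangliosides and SV2, whereas dextran enters as fluid. Domain left on the surface could dilute the response, but it would have to supply three quarters of the fluorescence to turn 20% into 5%. That is unlikely after washing and resting, with a dye that is dim at neutral pH.

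Dextran can also escape on fusion while the domain stays bound, exaggerating its dimming. Escape would leave a lasting loss, however, and the observed recovery argues against it accounting for most of the gap.

The likeliest explanation is that the domain preferentially ends up in acidic compartments that fuse less readily on depolarization, with roughly a quarter as much of its signal responding. These could be reluctant or reserve synaptic vesicles, or endosomes and carriers destined for retrograde transport. The traces alone cannot distinguish these, although electron microscopic localization would help. The domain lacks the protease, so the result points to sorting and gives no evidence of SNAP-25 cleavage blocking release.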